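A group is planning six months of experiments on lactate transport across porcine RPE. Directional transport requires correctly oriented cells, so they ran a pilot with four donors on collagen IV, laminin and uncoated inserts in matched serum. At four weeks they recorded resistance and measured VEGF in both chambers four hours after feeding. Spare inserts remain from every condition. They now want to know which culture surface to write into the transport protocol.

The protocol needs the surface that best polarizes the cells, so consider how each possible measurement arises.

The VEGF recovered from a chamber equals what was secreted toward it, minus what was retained or cleared, plus any net leakage. Neglecting leakage gives:

Measured ratio = (basal secretion − basal losses) ÷ (apical secretion − apical losses).

Ranking by this ratio assumes that losses affect all surfaces alike. Yet a coating lies in the basal path and may retain VEGF, while four hours may be too short for apical clearance to contribute. These mechanisms remain unproven, but short collections can give flat or reversed ratios in polarized, coated cultures. The group could thus commit to uncoated inserts for the wrong reason.

A protein anchored in the cell membrane has no such journey to make. Bestrophin-1 (BEST1) is normally basolateral, and its summed fluorescence is approximately staining gain × protein density × signal area. Dividing by area removes the size difference between the two sides. Dividing one side by the other within an image then cancels the shared gain:

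Polarity index = (basolateral intensity/area) ÷ (apical intensity/area).

Correct orientation gives a value above one.

To obtain it, fix the spare inserts in 4% paraformaldehyde for 30 minutes, reserving pieces for ZO-1 and actin. Immerse the rest in 10% and then 20% sucrose for 30 minutes apiece, followed by 30% overnight at 4 °C. Embed, cut frozen cross-sections at 10 µm, label BEST1 and nuclei, and image at about 63×.

The transport protocol should specify the surface with the highest mean index across donors, provided it shows continuous junctions, circumferential actin and few mesenchymal cells. When donor variation covers the differences, resistance values, morphology and culture success decide. A volume-corrected, 24-hour VEGF collection can add support, but it may still carry coating effects.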